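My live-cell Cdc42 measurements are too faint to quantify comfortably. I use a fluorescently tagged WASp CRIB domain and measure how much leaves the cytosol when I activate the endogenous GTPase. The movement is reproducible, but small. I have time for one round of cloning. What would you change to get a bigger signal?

The usual first move is to duplicate the domain in tandem. With WASp CRIB, that can park the sensor at the plasma membrane in resting cells, even with a weak promoter, spoiling your starting point. Spend your cloning round on two other designs: one CRIB fused to dimericTomato, and two CRIBs flanking the fluorescent protein. Each partly avoids the problem and outperforms a single domain. The tandem evidence is only qualitative and covers one construct, so check your unstimulated cells against free fluorescent protein and keep designs that start mainly cytosolic.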